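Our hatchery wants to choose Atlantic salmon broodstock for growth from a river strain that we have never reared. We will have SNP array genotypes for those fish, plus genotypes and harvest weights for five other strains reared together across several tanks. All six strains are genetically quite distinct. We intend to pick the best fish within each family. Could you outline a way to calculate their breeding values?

Begin with genomic BLUP whose only fixed effect is the overall mean. Correct weights beforehand for tank, sex and age, without subtracting strain means, and include all six strains in the relationship matrix.

Adding strain or principal components is customary, but carries a risk. In highly structured switchgrass with dense markers, a population factor typically cuts the prediction-phenotype correlation within an unseen population by around 0.05. Components occasionally cut it by up to 0.4. Random cross-validation misses this because it tests populations already in training. The effect is established in that grass, and results are mixed between labs, so measure it in your salmon.

Withhold one weighed strain at a time, and predict its fish with the mean-only, strain-factor and component models. Score within families, since an advantage across a whole strain may not help you choose among siblings. Calculate paired intervals for the differences, and look at the largest loss alongside the average.

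Adopt structure terms only if they win consistently. If the comparison is tied or inconclusive, select broodstock with the mean-only model.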